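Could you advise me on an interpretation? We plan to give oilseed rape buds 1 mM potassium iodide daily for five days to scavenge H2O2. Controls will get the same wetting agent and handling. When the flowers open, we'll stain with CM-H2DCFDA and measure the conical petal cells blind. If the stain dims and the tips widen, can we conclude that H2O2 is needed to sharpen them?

Most people would ask whether so much handling deforms the petals, but your matched controls cover that. I'm more concerned that you would disturb one member of a linked system and watch only that member. When a treatment also moves a neighbour, the difference from control contains both effects, and the intended target gets all the credit.

Neuroscientists meet this with DL-AP5, a glutamate receptor blocker that also boosts an acid-sensing channel near pH 7. Both proteins can injure neurons, so survival under the drug needn't reflect the receptor alone.

Your neighbour is superoxide, from which H2O2 forms. If it changes and helps to widen the tips, you will overstate the need for peroxide.

In Arabidopsis, repeated iodide doses can raise the superoxide signal of mature petals, shifting the balance between the two oxidants. Nobody knows why, and labs' results are mixed, so in rape this is a suspicion to test.

Divide sibling petals from each group between 10 µM CM-H2DCFDA and, for superoxide, 40 µM dihydroethidium, for 30 minutes each. Set the dihydroethidium gain on treated petals, since they may be the brighter ones, and express each signal relative to control. If superoxide rises as peroxide falls, report both changes and say that the wider tips could reflect either or both.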